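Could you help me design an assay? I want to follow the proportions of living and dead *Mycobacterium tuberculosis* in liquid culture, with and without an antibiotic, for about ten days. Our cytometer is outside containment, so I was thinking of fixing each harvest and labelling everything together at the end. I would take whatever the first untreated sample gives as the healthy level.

Reverse that order and label each harvest before fixation, because the live signal depends on working esterases. Give the cells freshly dissolved calcein violet-AM and Sytox green for an hour at 37°C, protected from light. Pellet them, fix for 30 minutes in HBSS with 4% formaldehyde, and follow your validated inactivation rules.

Don't accept just any starting value. Young H37Rv in shaken CMM Mod2 comes out at about 90–95% calcein-only, which is also the provisional expectation for other strains and media. Unstained cells set your calcein threshold, while stained young untreated and heat-killed cells define the live and dead regions.

From about four days onward, the calcein-only share drops as cells become positive for both dyes. Harvest an untreated flask at every time point so that you don't credit the drug with this. Count colonies too, as treated cells can fluoresce yet fail to grow.

Begin with young cells, killed cells and a half-and-half mix, expecting around 90%, nearly zero and 50% live. Resolve any large gap by reviewing gates, age, dye and clumps, then start dosing.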